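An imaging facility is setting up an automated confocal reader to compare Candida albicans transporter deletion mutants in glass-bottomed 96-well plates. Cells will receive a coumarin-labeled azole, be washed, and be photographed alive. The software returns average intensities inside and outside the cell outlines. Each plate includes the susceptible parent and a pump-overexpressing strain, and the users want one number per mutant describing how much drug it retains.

A washed cell shows only the probe that it both accumulated and kept. Write its intensity as I = B + A + kC, where B is background, A is autofluorescence, C is retained probe and k is fixed by the instrument settings. Each image therefore supplies S = mean cell intensity − mean background, which follows C as long as A is similar between strains.

As a rough model, let C be proportional to L/E, where L represents loading and E represents removal. Differences in E are visible only if L is appreciable. In the PBS used for rhodamine 6G loading, this kind of probe can give no visible labeling, even with glucose, so every well resembles a strong pumper. It follows that loading must happen in rich medium. Dilute overnight cultures 1:50 in YPAD, shake at 30 °C for two hours, and dose directly, initially with 1 µM for two hours. Reserve PBS for final washing and plating. Since saturation also hides differences, adopt the smallest dose that plainly labels the parent.

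Next, L must not be altered by the probe itself. An active azole can raise its own uptake with time, so a late reading mixes transport with drug injury. Collect a time series, ideally with a less potent enantiomer in parallel, and choose an endpoint before the curves separate. Give all wells that same exposure, and use the weaker compound for localization beyond two hours.

Average S across independent experiments, accepting only plates with a labeled parent, typically showing endoplasmic reticulum staining. Because species differ in baseline, compare within one. Because low S does not prove high E, verify efflux by glucose-triggered rhodamine loss from PBS-starved cells, and measure minimum inhibitory concentrations separately.

Growth dependence and membrane permeabilization are the probable mechanisms, but neither is established. For another dye or species, first check both controls in PBS, PBS with 2% glucose and YPAD.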